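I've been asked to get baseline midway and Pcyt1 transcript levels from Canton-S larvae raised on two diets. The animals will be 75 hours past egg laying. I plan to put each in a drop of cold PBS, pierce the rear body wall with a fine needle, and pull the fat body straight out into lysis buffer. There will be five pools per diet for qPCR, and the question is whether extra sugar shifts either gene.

Does the liquid matter here? Piercing larvae this young in PBS can send gut and fat body out through the opening. That is a loss when an animal has to recover and be sampled hours later, and for such work I would try mineral oil first. But I am taking the tissue immediately. This is a terminal dissection, and getting the fat body out is its purpose, so aqueous buffer is the right medium. I'll dissect both diet groups in cold PBS, clear away any gut, and lyse the tissue promptly.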